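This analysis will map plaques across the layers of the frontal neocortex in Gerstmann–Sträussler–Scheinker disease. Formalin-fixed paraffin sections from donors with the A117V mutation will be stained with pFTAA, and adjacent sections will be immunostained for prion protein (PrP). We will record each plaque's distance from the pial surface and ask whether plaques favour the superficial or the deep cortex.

Choice of stain. The map requires a dye that reveals the plaques themselves. In fixed cerebellum from F198S carriers, pFTAA fails that requirement, leaving PrP amyloid cores dark and lighting a rim around them. Our sections are A117V neocortex, where pFTAA labels the plaques, as do HS-84 and thioflavin S. No change of dye is needed.

Measurement. We will image strips running from pia to white matter at constant exposure, using an unstained section to judge autofluorescence. Plaque identity will be confirmed on the adjacent section with the mid-region PrP antibody 3F4. Each plaque's depth will be measured at its centre and divided by the local cortical thickness.

Summary. Plaques will be assigned to superficial or deep cortex using boundaries set before counting. Counts will be divided by the area sampled, and the two densities compared within each donor, with the donor as the unit of analysis. We will proceed with pFTAA for the whole series.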